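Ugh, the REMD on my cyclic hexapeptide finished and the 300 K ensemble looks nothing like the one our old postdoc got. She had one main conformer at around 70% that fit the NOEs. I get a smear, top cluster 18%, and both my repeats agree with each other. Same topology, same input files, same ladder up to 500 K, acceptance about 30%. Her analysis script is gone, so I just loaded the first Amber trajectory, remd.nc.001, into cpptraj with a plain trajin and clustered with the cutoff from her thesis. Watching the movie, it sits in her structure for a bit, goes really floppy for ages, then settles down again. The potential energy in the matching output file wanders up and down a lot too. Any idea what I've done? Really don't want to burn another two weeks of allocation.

You've almost certainly clustered one replica's journey through the whole ladder. Amber's temperature REMD swaps temperatures, so remd.nc.001 includes hot frames, which explains the floppy stretches and wandering energy. You shouldn't need to rerun.

With all the replica files in one directory, extract the 300 K frames using:

`trajin remd.nc.001 remdtraj remdtrajtemp 300.0`

Match the temperature exactly to your ladder. You can confirm the diagnosis by checking that TEMP0 changes through that output file.

Then discard equilibration, recluster each repeat and check the NOEs. I'd expect her main conformer to reappear. If its population is still off, check her atom mask and clustering algorithm, since a backbone cutoff applied to all atoms will fragment the clusters.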